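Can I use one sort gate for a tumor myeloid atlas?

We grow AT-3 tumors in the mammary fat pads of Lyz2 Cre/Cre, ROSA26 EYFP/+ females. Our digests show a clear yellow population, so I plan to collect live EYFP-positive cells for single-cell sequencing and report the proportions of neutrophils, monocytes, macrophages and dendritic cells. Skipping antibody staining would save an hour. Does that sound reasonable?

Spend the hour and sort by surface markers. Even Cre/Cre mice can have far poorer labeling in tumors than in healthy blood or spleen. Your gate might retain just one neutrophil in five and every second monocyte, macrophage and CD11b+ dendritic cell, distorting the proportions. Those estimates rest on one mammary model, and other groups' findings vary. Check by staining a pilot tumor and measuring EYFP within each population against a Cre-negative tumor. Add blood and lung from that mouse. Expect lung neutrophils to fare better and alveolar macrophages to be nearly all yellow.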